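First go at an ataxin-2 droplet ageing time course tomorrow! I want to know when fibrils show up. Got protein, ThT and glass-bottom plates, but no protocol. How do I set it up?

I'd time it by whole-well ThT fluorescence in a plate reader and confirm fibrils by EM. Images can mislead, since fresh droplets often glow already and may stay round and look no brighter while fibrils form. Conditions depend on the construct, so treat tomorrow as a pilot.

1. Coat wells with 1% Pluronic F-127 for an hour and rinse well, keeping them wet. If droplets still spread, switch to PEG-silanised glass.
2. Spin the protein stock at about 20,000 g for 10 minutes to remove aggregates.
3. Try 5, 10 and 20 µM protein in 20 mM HEPES pH 7.4, 150 mM NaCl and 1 mM TCEP. If no droplets form, lower the salt or add 5% PEG 8000. Any solubility tag may need cleaving.
4. Set up triplicates with 10 to 20 µM filtered ThT, using 40 µL per well in a 384-well plate. Add protein last and call that time zero.
5. Include buffer with ThT, droplets without ThT, and spare wells for EM.
6. Fill surrounding wells with water, seal tightly and hold at 25 °C without shaking.
7. Read every 15 minutes from mixing, at 440 nm excitation and 485 nm emission. Keep the gain fixed, leaving room for a rise.
8. For morphology, take brightfield and CFP-channel images of a duplicate plate at 0, 1, 2, 4, 8 and 24 hours, then daily for a week. Keep exposure fixed and low, and note any spiky outgrowths.

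Subtract the dye blank and report the half-time, when the signal is halfway from its fresh-droplet value to its plateau. Run longer if it's still climbing. Make negative-stain grids at the start and once the bulk signal climbs, or at the end if it stays flat, since some fibrils bind ThT poorly.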